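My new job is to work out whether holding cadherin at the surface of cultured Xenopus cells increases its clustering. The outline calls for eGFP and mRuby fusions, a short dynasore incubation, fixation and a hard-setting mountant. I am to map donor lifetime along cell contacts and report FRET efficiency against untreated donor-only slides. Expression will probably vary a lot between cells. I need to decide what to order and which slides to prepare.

The calculation is E = 1 − τDA/τD, with the lifetimes measured with and without acceptor. But my test slides would differ from the reference in two ways, acceptor and drug, and the equation would credit everything to the acceptor.

That matters with dynasore. In rat MTLn3E cells with CXCR4-eGFP and CXCR4-TagRFP, fixed and mounted in Mowiol, treatment gives diffuse green and red fluorescence and an apparent donor lifetime about a third of normal. The drug itself is the likely emitter, though an impurity or processing product could be responsible. I have different cells, a different acceptor and a different mountant, so I would have to check before relying on it here.

Would a glance at the slides do? No. If just 15% of my photons came from something with a third of eGFP's lifetime, I would calculate about 10% FRET, and I would happily believe that figure.

Could I use treated donor-only cells as the reference? They should show the problem, but with uneven expression the background's share will differ from cell to cell. I cannot count on one reference correcting them all.

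The simplest course is to avoid the compound. Dominant-negative dynamin addresses the same question, provided I confirm that cadherin internalisation is blocked.

We may still want a fast-acting inhibitor later. Each candidate will need six conditions: cell-free, untransfected and eGFP-only, each with drug and with vehicle. I will record lifetime and raw intensity in both channels before fixation, then again after full processing in our actual mountant. Added light or a shortened eGFP-only lifetime fails the candidate. I will believe in longer rinses only if they bring that lifetime back to the vehicle value.

I am ordering the dominant-negative construct without a fluorescent tag, preparing matched donor-only slides, and taking dynasore out of the outline.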